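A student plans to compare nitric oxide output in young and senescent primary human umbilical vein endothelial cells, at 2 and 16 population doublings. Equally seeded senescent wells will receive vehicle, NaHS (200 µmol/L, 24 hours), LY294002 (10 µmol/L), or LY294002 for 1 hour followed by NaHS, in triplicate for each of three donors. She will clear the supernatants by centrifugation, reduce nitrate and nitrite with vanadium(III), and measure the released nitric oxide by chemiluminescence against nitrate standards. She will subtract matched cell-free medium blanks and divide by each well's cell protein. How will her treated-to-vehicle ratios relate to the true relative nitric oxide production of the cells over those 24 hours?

Nitric oxide lasts only seconds in culture and ends up mainly as nitrite and nitrate. Hot acidic vanadium(III) converts both back to nitric oxide, so the signal reflects production accumulated over the incubation, even if a treatment changes the balance between the two products. Matched cell-free blanks remove the nitrate and nitrite supplied by the medium and reagents.

The treatments could distort the ratios if they killed many cells or greatly changed their growth, because protein measured at the end would then misrepresent the cells present during the 24 hours. That is unlikely here. NaHS at 200 µmol/L is a dose endothelial cells generally tolerate, and much of the sulfide escapes or oxidises within the first few hours. LY294002 at 10 µmol/L is a standard inhibitory dose that can slow proliferation, but these senescent cells are barely dividing and were seeded equally, so there is little growth to lose. Adding a short-lived, tolerated sulfide dose gives little reason to expect extensive death with the combination.

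Dividing by each well's protein also corrects most of any modest difference in cell number. As a rough illustration, if a treatment steadily removed 10% of the cells, the average number present would be 95% and the final number 90%, inflating output per unit protein by only about 6%. That would not change the interpretation of a substantial response.

She should calculate each ratio within a donor, averaging the triplicate wells, and treat the three donors as the independent replicates.

Her treated-to-vehicle ratios should therefore match the true relative nitric oxide production per unit of cell protein, within experimental error. A ratio of 1.5 means about 50% more nitric oxide over the 24 hours, and a ratio of 0.5 means about half as much.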